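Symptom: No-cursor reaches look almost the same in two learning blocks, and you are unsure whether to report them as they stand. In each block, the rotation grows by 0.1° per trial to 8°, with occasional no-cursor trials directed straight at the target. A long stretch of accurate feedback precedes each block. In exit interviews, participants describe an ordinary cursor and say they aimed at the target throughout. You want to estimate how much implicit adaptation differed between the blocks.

The telling detail is that the rotation was small and gradual, and participants kept aiming at the target. They had no strategy to drop, so the ordinary probe analysis applies.

Probes become unreliable when a large, noticeable rotation prompts deliberate aiming. People recall that aim quickly on a second encounter, and a fraction λ can persist on trials meant to go straight, giving Δprobe ≈ Δimplicit + λ × Δaim. The extra term can create apparent savings or hide a decline, which is when aim reports or clamped feedback are needed. Here aim is essentially zero in both blocks, so the term vanishes whatever λ might be.

Proceed with the data you have.

1. Express each probe as hand angle relative to the target, with positive values in the direction that counters the rotation.
2. Subtract each participant's initial baseline bias for that target.
3. Confirm that hand angles had returned to baseline before the second block, as you would in any repeated-learning design. Residual adaptation would give that block a head start.
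4. Average the probes within the same planned windows in both blocks, so that rotation size is matched. Check that preceding pauses were similar, since adaptation fades during rest.
5. Run a two-sided paired test, and report the mean difference with its confidence interval. If the time course matters, compare the full curves with a cluster permutation test.

Report the result as the difference in implicit adaptation under this schedule. A narrow interval around zero supports little change, whereas a wide one leaves the matter open. If you later want to attribute a change specifically to prior exposure, you would need first-exposure controls with matched accurate-feedback practice, since that practice can itself reduce adaptation. For the present question, the existing probes are sufficient.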